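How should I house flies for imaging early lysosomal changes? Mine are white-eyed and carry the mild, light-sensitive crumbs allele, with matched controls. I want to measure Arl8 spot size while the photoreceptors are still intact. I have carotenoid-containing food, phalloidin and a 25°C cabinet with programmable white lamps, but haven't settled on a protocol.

Best answer: The agent that eventually damages your specimen is also what makes its defect visible. Whenever that is so, the most protective treatment risks leaving nothing to measure. Here the agent is light, which probably taxes lysosomes through rhodopsin turnover. A few hundred lux would seem kind to unpigmented eyes, but may make your mutants look falsely normal, although the minimum needed is unknown.

For this allele, keep the days bright and let the nights limit damage. Set 12 hours at 2,100–2,500 lux, metered at the vials, and 12 hours of darkness. Retinas stay intact for ten days, and you can dissect on day five, about six hours after lights-on. Verify the rhabdomeres with phalloidin, then tune the lamps using your controls. You want rows of Arl8 spots. Frequent large clusters suggest overexposure or light leaking in at night, while no rows and few clusters suggest turning the lamps up.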